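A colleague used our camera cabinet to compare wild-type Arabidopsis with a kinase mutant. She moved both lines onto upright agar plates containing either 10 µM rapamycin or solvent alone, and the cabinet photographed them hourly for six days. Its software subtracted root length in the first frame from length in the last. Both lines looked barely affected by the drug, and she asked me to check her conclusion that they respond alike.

The answer lies in the frames she skipped. Rapamycin inhibition on agar can vanish within a day or two, possibly through precipitation, so later growth dilutes any difference between lines. She should extract tip positions every 24 hours, then divide each day's mean treated growth by the same line's mean solvent growth that day. Evidence for fading is limited, but plotting these ratios will show whether it happened here. If they climb towards 1, she should compare both lines over the same early days, while the drug was still acting.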